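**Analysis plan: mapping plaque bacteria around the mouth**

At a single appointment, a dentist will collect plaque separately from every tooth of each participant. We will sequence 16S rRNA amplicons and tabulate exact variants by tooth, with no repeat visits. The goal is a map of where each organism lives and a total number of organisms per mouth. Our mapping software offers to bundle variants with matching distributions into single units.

A map made by accepting those bundles could show one organism where two live, and understate the total for that mouth. In human tongue samples followed through time, some variants from different families fluctuate nearly in lockstep. It remains an open question whether plaque does this from tooth to tooth. If so, the software would confuse such neighbors with the slightly different 16S copies that one genome often carries. We will therefore turn automatic bundling off and proceed as follows.

1. **Find candidates.** Within each mouth, we will correlate variants across teeth, as counts and as proportions. A strong correlation will only qualify a pair for examination.
2. **Consult genomes.** This step carries the decision. After classification against the Human Oral Microbiome Database, both sequences will be searched with BLAST against whole genomes of their taxa and close relatives. We will tabulate the best full-length match for each variant in each genome, because a single reference sequence per species hides variation among copies.
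3. **Separate distinct taxa.** Variants will get separate maps when each closely fits a different taxon and matches the other's genomes much worse than copies within them agree. Such copies usually agree at about 99%, and below about 90% is clearly poor. Overlapping maps will not be presented as evidence of interaction.
4. **Examine pairs sharing a genome.** We will plot their read ratio by tooth. They will provisionally share a map if it stays near the genome's copy ratio. Departures beyond counting and technical noise, or a tooth where one is abundant alone, will keep them separate.
5. **Retain undecided pairs.** Similar variants never found in one genome will stay unresolved, because an unsequenced strain or a collapsed draft assembly could account for the absence.

Each mouth will receive two totals, with unresolved pairs counted once and twice. Where a pair is critical to the interpretation, we will sequence isolates from that participant.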